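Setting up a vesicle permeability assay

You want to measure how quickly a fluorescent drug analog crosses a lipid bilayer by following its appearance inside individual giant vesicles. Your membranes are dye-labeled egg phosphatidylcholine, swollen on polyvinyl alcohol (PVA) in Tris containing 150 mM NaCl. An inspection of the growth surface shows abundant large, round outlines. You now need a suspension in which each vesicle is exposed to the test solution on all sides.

Likely problem: In saline, those outlines are probably crowded hemispheres still fixed to the film. Check by focusing at the surface and a few micrometers up. Tapping, though effective in low salt, will shed them as packed bunches. Sonication gives smaller vesicles with tubules and debris.

Remedy: Regrow with sparse lipid, and detach by gentle flow. Apply about 1.3 µg/cm² evenly to fresh PVA, which means 3.3 µl of 1 mg/ml stock on an 18 mm circle. Vacuum dry for at least two hours and swell in 1 ml of buffer for about an hour. Softly pipette 200 µl in and out just above the film, and do not tap. Transfer with a cut tip onto glass pretreated for five minutes with 3 mg/ml beta-casein.

Verification: Look for unblemished single vesicles around 10–100 µm after transfer. If bunches remain, cut the lipid further and avoid jolts.

Limits: The evidence is qualitative and comes from DOPC. For egg lipid, harvest matched chambers by tapping and by pipetting, then tally single, clustered and damaged vesicles.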